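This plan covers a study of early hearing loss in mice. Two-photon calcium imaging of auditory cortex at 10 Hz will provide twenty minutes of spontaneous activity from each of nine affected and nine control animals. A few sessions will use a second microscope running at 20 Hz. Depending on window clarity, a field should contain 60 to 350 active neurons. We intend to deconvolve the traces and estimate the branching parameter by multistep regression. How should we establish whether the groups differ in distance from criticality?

The usual first move would be to fit one value of m per mouse from all its neurons and test the groups, trusting the estimator to tolerate subsampling. In calcium imaging of the larval zebrafish habenula, however, estimated m falls as neurons are removed. Whether our cortical recordings behave that way needs checking, since mice with cloudier windows could otherwise appear further from criticality. We will proceed as follows.

1. For each mouse, sum inferred spikes across neurons in each frame. Find the regression slope r(k) of activity k frames later on current activity, over a range of lags, and fit r(k) = b × m^k.

2. Draw 100 random subsets at each of several sizes, such as 20, 40, 60, 120 and 240 neurons, up to the number available. Refit each subset with the same settings.

3. Plot mean m against neuron count for each mouse, including the full count. These curves determine the rest of the analysis, and no minimum count will be borrowed from simulations or other tissue.

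4. Because the microscopes have different frame intervals, convert estimates to the autocorrelation time, τ = −Δt/ln(m), before comparing animals. Here Δt is 100 or 50 ms.

5. If the curves are flat across the counts our mice span, compare the groups using every neuron.

6. If they still rise at the full count, describe m as a possible lower bound. As a first attempt at a fairer comparison, choose the largest practical common count, average over random draws in each mouse, and test the groups again. Repeat at other counts.

7. Present any matched comparison next to the all-neuron one, listing excluded mice, because matching throws away data and can leave a bias that varies with true m.

Where the curves rise, we will interpret a hearing-related difference only if it persists at equal counts.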